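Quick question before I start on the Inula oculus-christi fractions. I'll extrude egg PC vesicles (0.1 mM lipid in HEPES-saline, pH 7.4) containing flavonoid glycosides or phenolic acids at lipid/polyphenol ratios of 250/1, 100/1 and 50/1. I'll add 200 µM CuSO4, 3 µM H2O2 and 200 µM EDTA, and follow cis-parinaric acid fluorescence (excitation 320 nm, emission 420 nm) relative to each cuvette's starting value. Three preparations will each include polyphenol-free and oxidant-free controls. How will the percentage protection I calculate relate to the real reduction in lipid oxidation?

Let's start with what the instrument sees. Parinaric acid fluoresces while its conjugated tetraene is intact, so oxidation makes the signal fall. Anything else absorbing at 320 nm or emitting at 420 nm could interfere, and both flavonoids and phenolic acids absorb there.

So we put in numbers. Our ratios give 0.4, 1 and 2 µM polyphenol. With a rough extinction coefficient of 20,000 per molar per centimetre, the highest absorbance is about 0.04, costing around 5% of the excitation at the cuvette centre. Dividing by each cuvette's starting value cancels steady attenuation, and steady quenching too. Even complete bleaching of the polyphenol would shift the signal by only a few percent.

Added fluorescence would not cancel, since a constant background makes the fractional decay look smaller. But to fake 30% protection, it would need to supply about 30% of the starting signal. These compounds generally fluoresce weakly in water, so that is unlikely at these concentrations. A probe-free cuvette at 50/1, with oxidant, would let us subtract any contribution.

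Now suppose the fractions protect nothing. We would see perhaps slightly different starting intensities, but normalized curves that nearly overlie the polyphenol-free curve. Optical effects of this size would not produce a substantial, dose-dependent slowing. We do need that reference curve to fall clearly faster than the oxidant-free one, because EDTA-bound copper with little peroxide is a mild oxidant, and your controls will show whether it does.

We can therefore expect percentage protection to track the real reduction in probe oxidation, with optical errors of roughly a few points. We calculate it as 100 × (1 − loss with polyphenol/loss without), subtracting oxidant-free loss from each and using a fixed time before the curves plateau. Parinaric acid oxidizes more readily than egg PC chains, so this is a sound comparative measure of membrane protection under these conditions, although the exact percentage belongs to the probe.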